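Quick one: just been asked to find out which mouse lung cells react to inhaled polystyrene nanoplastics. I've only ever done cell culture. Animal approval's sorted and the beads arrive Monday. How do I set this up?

I'd run a small pilot with one airway dose, then look for response genes in tissue sections and purified cells. Ask your animal facility now for training and an experienced partner, and check these details against your approval.

1. Prepare the beads. Dialyse out any azide or surfactant, test for endotoxin, and check for clumping in your vehicle. Fluorescent beads show uptake, which doesn't necessarily mean a response.
2. Use C57BL/6 mice aged 8 to 10 weeks, four or five per group and time point. Compare vehicle with 10 and 50 µg of beads, plus a few positive controls given 5 µg of LPS. You don't need NF-κB-GFP reporters, whose staining may miss mild particle responses.
3. Give 50 µl by oropharyngeal aspiration under isoflurane. Nose-only aerosol is better if realistic inhalation matters, but needs specialist equipment.
4. Collect at 4, 12 and 24 hours. Tie off the left lung, lavage the right for neutrophil counts and CXCL1, and freeze it for qPCR. Then inflate and fix the unlavaged left lung with 4% paraformaldehyde.
5. Screen Cxcl1, Cxcl5, Ccl2, Nfkbia and Hmox1 by qPCR, then locate whichever rise by RNAscope, with Cd68 for macrophages, Sftpc for type II cells and Scgb1a1 for club cells. Use cryosections, because xylene in paraffin processing dissolves polystyrene.
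6. Repeat at the peak time, and have your flow facility sort epithelium, macrophages and other leukocytes for qPCR. Responders show several genes rising over the same population from vehicle mice.

If the budget allows, single-cell RNA sequencing at the best dose and time will catch responses this panel misses.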